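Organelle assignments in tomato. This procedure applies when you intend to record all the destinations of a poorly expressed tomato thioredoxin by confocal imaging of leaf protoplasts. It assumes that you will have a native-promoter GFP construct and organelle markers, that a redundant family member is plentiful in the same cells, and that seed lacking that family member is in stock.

1. Image the construct in wild-type and knockout protoplasts at matched settings, exposing for faint organelles. An abundant paralog hides BOLA1-GFP's mitochondrial signal in Arabidopsis protoplasts, and tomato might behave similarly.
2. Image a strong-promoter version in wild type as a second way to reveal missed destinations.
3. Check any additional location in purified wild-type organelles, because neither test establishes normal residence.

If the protein is present in clean preparations, call that location normal. Otherwise, record it only with the condition that revealed it.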